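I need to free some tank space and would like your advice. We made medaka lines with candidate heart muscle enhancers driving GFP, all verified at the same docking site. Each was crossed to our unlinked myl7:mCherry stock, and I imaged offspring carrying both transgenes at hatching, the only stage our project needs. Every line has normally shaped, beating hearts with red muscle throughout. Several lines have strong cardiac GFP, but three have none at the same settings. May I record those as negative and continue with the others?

Record the three lines as having no detectable cardiac activity at hatching, and continue with the green ones. The time to hold back is when a reporter is dark and nothing shows that its target cells remain, because missing or transformed cells can make a good enhancer appear silent. Your fish carry an independent heart muscle label, and it marks normal, contracting hearts in the GFP-negative animals themselves. Staining for another cardiac marker would only repeat that evidence.

To finish the records, outline the myocardium using mCherry and compare its green signal with background in the same way for every line. Note how many hatchlings you examined, and archive both channels with the acquisition settings. Suitable wording is, "GFP was undetectable in mCherry-labeled cardiomyocytes at hatching." Keep the stage in that sentence, since you have not tested other ages.

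Include all three negatives in the total when you calculate the proportion of working enhancers. Then rank the active lines by brightness, uniformity across the heart and lack of expression elsewhere, and give the tanks to the best of them.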